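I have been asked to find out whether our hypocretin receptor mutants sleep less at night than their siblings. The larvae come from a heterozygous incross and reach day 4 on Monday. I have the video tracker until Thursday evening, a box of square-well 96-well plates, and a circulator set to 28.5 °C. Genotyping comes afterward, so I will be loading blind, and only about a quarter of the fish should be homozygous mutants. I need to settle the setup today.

My first instinct is to leave the plate open so they can breathe, and add water each morning. But only the water evaporates. Salt goes up by 1/(1 − f) for a lost fraction f, so a well that dropped 15% would get about 18% saltier before I suddenly diluted it. I would also be disturbing animals whose sleep I am measuring.

Sealing is the better choice, uncomfortable as it feels. Larvae from days 4 to 7 show no evident harm under film, and their behavior reportedly holds up longer. I can't say by how much, and the salinity explanation hasn't been tested.

The cost is bubbles, which can confuse detection. Mutants are already scarce, so I'll seal a pilot plate this week and count the affected wells. That tells me how many extra larvae to load.

On Monday evening I'll put one fish in each well and bring the embryo medium to rim height, around 650 µL. Then I'll wipe the rims dry, lower optical qPCR film from one side to the other, and rub it down around all the wells. Any position with trapped air goes straight onto my exclusion list.

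Once the plate is in the circulating bath, I'll adjust thresholds until detected movements match the video through the film, with lights on and off. After that I won't feed, top up, or change medium. I can watch temperature and tracking from outside the box.

On Thursday I'll examine the fish and add new bubbles and leaks to the list before I know any genotypes. I'll count each unbroken still period of a minute or more as sleep, then graph sleep and activity by day and night.

Wild types should still be rhythmic and lively on the last day. If they flag, I'll look at health, temperature, and the seal, and run siblings sealed alongside others open and refilled. Any follow-up with dosing midway will need open wells and daily water for every group.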